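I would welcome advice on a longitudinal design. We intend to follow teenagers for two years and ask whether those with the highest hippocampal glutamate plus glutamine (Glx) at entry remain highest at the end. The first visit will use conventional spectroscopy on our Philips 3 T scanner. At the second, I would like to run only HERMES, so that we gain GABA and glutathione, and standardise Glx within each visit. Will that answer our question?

Use short-echo-time PRESS at both visits, or a change of sequence could look like a change in your teenagers. In young people's cingulate and thalamus on Siemens 3 T with Osprey, neither HERMES sum nor difference Glx reliably reproduces PRESS rankings. Standardising leaves those rankings unchanged.

Your region and scanner fall outside that evidence, and labs' findings differ. Check by running both sequences in the same voxel and session, then calculating each HERMES estimate's Spearman correlation with PRESS, with confidence intervals. Budget about two minutes plus setup and a water reference, and track Glx with PRESS throughout.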